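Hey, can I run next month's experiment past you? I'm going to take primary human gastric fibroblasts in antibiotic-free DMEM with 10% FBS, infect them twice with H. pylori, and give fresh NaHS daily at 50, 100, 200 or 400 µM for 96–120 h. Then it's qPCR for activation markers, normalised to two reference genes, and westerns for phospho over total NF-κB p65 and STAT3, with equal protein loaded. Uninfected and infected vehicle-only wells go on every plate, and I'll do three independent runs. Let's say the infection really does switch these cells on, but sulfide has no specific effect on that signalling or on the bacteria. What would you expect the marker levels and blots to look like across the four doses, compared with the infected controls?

The one way I'd imagine getting a false dose response is if repeated NaHS poisoned the cells or stalled their growth. That would take sustained exposure, though, and sulfide escapes and oxidises in open culture wells within minutes to a few hours. Daily additions are therefore separate pulses that don't accumulate, and 50–400 µM is a range fibroblasts generally tolerate, with outright toxicity more typical of millimolar doses. Even if the top dose trimmed cell numbers a little, your reference genes, equal loading and phospho-to-total ratios would cancel that out. The surviving cells would have to be substantially sick to shift those readouts, which is unlikely here.

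So I'd expect an essentially flat response. Infected vehicle wells should show higher activation markers and higher phospho-to-total p65 and STAT3 than uninfected wells, and all four NaHS groups should sit at about that same raised level. The phospho bands should look like the infected controls, with similar total protein bands and some scatter between runs, but no consistent decline with dose.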